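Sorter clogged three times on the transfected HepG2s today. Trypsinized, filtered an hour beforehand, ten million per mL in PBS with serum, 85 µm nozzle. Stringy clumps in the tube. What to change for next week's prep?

Stringy clumps are most likely DNA from dead cells gluing the rest together, so the main change is to add DNase. HepG2s also reaggregate readily, and an hour at that density followed by an 85 µm nozzle made things worse.

1. Rinse off dead cells before harvesting. If transfection is killing many, reduce the DNA and reagent, change the medium the next morning, and sort at about 48 hours.
2. Dissociate fully with Accutase or TrypLE for about 10 minutes at 37°C. Pipette gently and confirm single cells under the microscope. Cultures at 70 to 80% confluence separate more easily.
3. Spin at about 200 g for 5 minutes, then incubate for 15 minutes at room temperature in 100 µg/mL DNase I in HBSS with calcium and 5 mM magnesium chloride. Don't vortex the enzyme.
4. Resuspend in calcium-free PBS or HBSS with 1% BSA, 25 mM HEPES, 25 to 50 µg/mL DNase I and 1 to 2 mM magnesium chloride. BSA avoids the calcium and attachment factors in serum. Leave out EDTA, which inhibits DNase, and add a viability dye.
5. Dilute to 3 to 5 million per mL and keep the cells cold in aliquots of about 1 mL.
6. Pass each aliquot through a 35 to 40 µm strainer immediately before loading, and use gentle agitation and a low flow rate.
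7. Use the 100 µm nozzle at about 20 psi. Tell the facility ahead of time and book a longer slot, since it needs a different setup and sorts more slowly.

Try the prep on a spare transfected well beforehand, and inspect it after 30 to 60 minutes on ice. If strings persist, use fresh DNase and work on reducing cell death. Compact clusters without strings indicate cell adhesion, so keep the DNase pretreatment but wash into magnesium-free buffer with 2 mM EDTA. If a clean suspension still clogs, move to the 130 µm nozzle.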